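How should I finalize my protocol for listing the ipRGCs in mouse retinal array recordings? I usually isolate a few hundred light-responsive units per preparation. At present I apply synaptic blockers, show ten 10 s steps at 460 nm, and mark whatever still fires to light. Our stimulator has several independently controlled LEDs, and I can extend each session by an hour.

Use two classifiers, and treat a pass on either as a putative ipRGC. While the bath is still drug-free, interleave cone-equivalent spectra that differ in melanopsin excitation, each strong enough to saturate rods. Require a late firing advantage for the melanopsin-high spectrum (p < 0.0025) with no corresponding advantage at onset. Follow with your existing assay. Alone, it recovers only around a third of candidates, probably mostly M1, and those usually fail the spectral test. Because other groups report mixed outcomes, verify specificity in retinas lacking melanopsin.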